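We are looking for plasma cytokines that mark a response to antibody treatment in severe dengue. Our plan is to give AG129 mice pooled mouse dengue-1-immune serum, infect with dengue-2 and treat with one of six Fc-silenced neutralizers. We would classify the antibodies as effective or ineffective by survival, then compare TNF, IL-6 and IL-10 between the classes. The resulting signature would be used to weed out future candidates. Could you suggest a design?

Get the classes right before measuring cytokines. In this model, some silenced antibodies are ineffective against one mouse serum and effective against a human serum. A signature built on your pool alone could therefore teach you to reject useful antibodies.

1. Obtain two or three human immune sera, ideally against dengue-1 like your pool. Titrate all the sera on K562 cells to locate their enhancement peaks.

2. Incubate virus at an MOI of 0.1 with each serum at its peak dilution for 30–45 minutes at 37°C. Add antibody in twofold dilutions from 2,000 ng/mL for another 30–45 minutes. Infect the cells, wash after 2 hours and measure infection at 48 hours.

3. Test 1,000 ng/mL at serum dilutions threefold either side of the peak too. Run a strong antibody and a nonbinding one throughout. At this concentration, infection below about half the serum-only level suggests protection, though missing that mark does not establish failure in animals.

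4. Keep anything that passes where the nonbinder fails. Give low priority to anything that never passes while the strong antibody does. Rank using neutralization as well as suppression.

5. Confirm retained candidates in mice given mouse or human serum a day before infection. Treat with 20 µg intravenously 24 hours after infection, and include nonimmune-serum and nonbinding-antibody controls. Collect plasma at one fixed time before humane endpoints are expected.

6. Assign protection to each antibody and serum pairing. Compare its cytokines with those of the nonbinding group given the same serum, because the two challenges may differ in severity. Then check whether each marker tracks survival within both.

Build the signature from markers that hold under both sera. Advance the antibodies that protect under both, and keep those with divided outcomes as backups, outside your ineffective class.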